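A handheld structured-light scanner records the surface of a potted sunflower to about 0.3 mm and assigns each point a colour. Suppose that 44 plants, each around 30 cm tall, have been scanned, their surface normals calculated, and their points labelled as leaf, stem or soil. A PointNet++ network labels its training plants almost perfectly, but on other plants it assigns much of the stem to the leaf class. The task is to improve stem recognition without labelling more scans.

Add random noise to the training coordinates, and test amounts large enough to destroy the visible shapes of the organs. Copying the scanner's error would move points by only 0.1% of plant height, which may achieve almost nothing. Jitter of roughly 4-11% of height can raise stem F1 by something like 0.15. It probably prevents the network from memorising positions in a small training set, so that it relies on colour and normals instead.

1. Set aside whole plants for validation and others for a final test.
2. Scale every plant to unit height. Compute normals from the clean coordinates and store them.
3. Each time a training cloud is loaded, replace every coordinate x with x + σz, drawing a new standard normal value z for each. Keep colours, normals and labels unchanged, and never jitter evaluation clouds.
4. Turn off any default noise clipping, which would silently cap the displacements.
5. Train with σ = 0, 0.02, 0.04, 0.08 and 0.12, using several seeds for each. For these sunflowers, 0.08 means 24 mm. The clouds will look ruined, but that is no reason to exclude the setting.
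6. Compare mean validation stem F1, because averaging over classes dilutes the effect. Treat gaps of 0.02-0.03 as ties. Extend the range if the score is still rising, then choose a value within the plateau.
7. Check that held-out loss no longer climbs during training, and confirm the choice on the test plants.

Also test a fresh point subsample for every batch and random rotation about the vertical axis. Both can help substantially, although gains may shrink with combined methods, early stopping or more data.

The evidence for heavy jitter is narrow and its explanation is untested, so let your validation plants decide. If the network receives coordinates alone, or normals are recomputed after jittering, it may do harm. Keep small values in the search in those cases.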